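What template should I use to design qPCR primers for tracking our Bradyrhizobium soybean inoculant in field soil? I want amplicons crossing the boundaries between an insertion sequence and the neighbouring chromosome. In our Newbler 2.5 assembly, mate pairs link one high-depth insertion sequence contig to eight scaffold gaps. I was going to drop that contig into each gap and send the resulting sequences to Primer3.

Reconstruct the junctions first, or you may design primers for sequence that does not exist. Newbler contigs can overlap by hundreds of bases, so dropping one in can duplicate DNA. Your element's contig also combines several copies, and either tip may continue into the chromosome beside just one. A primer on that tip would bind at the wrong locus for the other seven gaps.

Run BLASTN on both strands with each flank's gap-facing 1,000 bases against all contigs. Start with identity above 95% and an E-value below 1e-10 for the aligned stretch. Accept correctly oriented hits entering the gap even when the element's tip mismatches, because requiring full end agreement could discard most of your targets. There is no established tip-length limit, so inspect the alignments and see whether the tip matches another flank.

Extend until the sides meet, cut away disagreeing tips, keep the unique flank, and then merge each overlap once. Check the added length against the mate-pair estimate and remap the reads. Design primers across the corrected boundaries, and confirm your chosen amplicon by Sanger sequencing.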